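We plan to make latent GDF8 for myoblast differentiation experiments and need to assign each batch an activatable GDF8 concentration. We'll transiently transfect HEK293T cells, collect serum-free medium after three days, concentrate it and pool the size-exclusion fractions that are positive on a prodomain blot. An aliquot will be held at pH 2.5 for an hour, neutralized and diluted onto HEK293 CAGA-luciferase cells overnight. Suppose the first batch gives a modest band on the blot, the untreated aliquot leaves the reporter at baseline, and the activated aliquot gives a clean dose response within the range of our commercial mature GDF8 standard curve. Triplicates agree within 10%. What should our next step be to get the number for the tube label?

The activated aliquot gives a clean response, and it would be easy to interpolate a concentration. However, the standard contains purified mature GDF8, whereas the sample contains everything HEK293T cells secreted that survived concentration and eluted in the same fractions. The CAGA reporter responds to SMAD2/3 pathway activation by several ligands, so it cannot identify which one is present.

HEK293T cells can secrete their own latent TGF-β. Its complexes could overlap latent GDF8 on size exclusion, and acid activates them too. Because TGF-β is very potent on this reporter, a trace could contribute substantially beside a modest amount of GDF8. Serum-free medium removes the serum source but leaves the cellular one. The prodomain blot establishes that GDF8 material is present without showing how much signal it causes.

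The silent untreated aliquot argues against already active ligands such as activin, but latent TGF-β would be silent as well. Tight triplicates show precision, and a mixture can still dilute smoothly. Salt from neutralization is unlikely to generate this response after dilution. Incomplete activation matters less because the label is meant to describe activity recoverable by this procedure.

A mock transfection would estimate background, but its secretion might differ from that of the producing cells. Selective blockade in the actual batch addresses the attribution more directly, and matters because TGF-β also inhibits myoblast differentiation.

I would leave the tube unlabelled for now and repeat the activated dilution series with and without a GDF8-neutralizing antibody that spares TGF-β. On that plate, I would confirm that the antibody fully blocks the commercial GDF8 and leaves a TGF-β control unaffected. The label should carry the antibody-sensitive activity, calculated by converting both series to GDF8 equivalents before subtracting and correcting for dilution, provided the residual is small. I am confident this step is warranted, although contamination remains a risk that the present data neither establish nor exclude.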